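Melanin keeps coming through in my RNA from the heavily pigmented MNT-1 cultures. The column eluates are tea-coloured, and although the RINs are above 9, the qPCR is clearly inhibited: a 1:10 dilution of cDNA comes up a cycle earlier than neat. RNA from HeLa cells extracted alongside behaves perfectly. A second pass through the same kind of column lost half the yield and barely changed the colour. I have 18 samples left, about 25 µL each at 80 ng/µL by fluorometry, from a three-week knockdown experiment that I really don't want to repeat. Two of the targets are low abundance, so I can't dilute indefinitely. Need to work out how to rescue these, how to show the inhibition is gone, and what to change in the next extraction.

These are probably rescuable. Melanin binds polymerases, so first try 0.4 to 1 µg/µL molecular-grade BSA in both RT and qPCR, which may suffice. Otherwise, dilute one expendable sample to 50 µL and try a Zymo OneStep PCR Inhibitor Removal column. Oligo(dT) beads are the fallback. Process all 18 identically, requantifying by fluorometry.

To show inhibition is gone, look for about 3.3 cycles per tenfold cDNA dilution. Also spike equal amounts of foreign RNA into each sample and your HeLa RNA before RT, since cDNA dilutions miss RT inhibition. Spike Cqs should agree within about half a cycle. Check both groups, because knockdown may alter pigmentation.

Next time, load fewer cells, lyse gently in cold detergent buffer with RNase inhibitor, and pellet intact melanosomes before adding guanidine to the supernatant.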